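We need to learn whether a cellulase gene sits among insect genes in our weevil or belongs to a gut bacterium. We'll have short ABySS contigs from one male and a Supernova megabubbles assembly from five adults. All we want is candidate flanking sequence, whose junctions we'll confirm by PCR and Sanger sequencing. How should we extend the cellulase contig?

A false join is the standard objection, and sequencing across the junctions answers it. You would, though, be extending contigs with an assembly that holds both haplotypes of phased regions. Scaffolding can preserve those as separate loci, falsely duplicating many genes. Anyone counting cellulases would need one pseudo-haplotype from one animal, checked for leftover alleles.

But you're asking only what lies beside the gene. It may well appear twice, yet both alleles of a weevil locus have weevil neighbours, and repeating a bacterial locus leaves it bacterial.

So use the assemblies you'll have. Scaffold with SSPACE-LongRead against the megabubbles file, pull out the scaffolds carrying the cellulase, identify the adjacent genes, and design your junction primers.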